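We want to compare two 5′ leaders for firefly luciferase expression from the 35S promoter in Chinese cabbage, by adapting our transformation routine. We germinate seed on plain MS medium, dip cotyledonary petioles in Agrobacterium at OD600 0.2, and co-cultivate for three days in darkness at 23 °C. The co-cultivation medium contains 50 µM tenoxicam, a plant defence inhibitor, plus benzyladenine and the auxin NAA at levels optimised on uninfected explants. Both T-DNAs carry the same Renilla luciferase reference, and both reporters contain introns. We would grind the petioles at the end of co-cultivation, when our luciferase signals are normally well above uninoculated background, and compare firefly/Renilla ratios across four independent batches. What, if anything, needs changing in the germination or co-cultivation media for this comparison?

For this to work, enough T-DNA has to reach the petioles, the light has to come from plant cells, and the ratio has to reflect the leader. Delivery is where I'd first suspect the media, since you mention no acetosyringone and the seedlings get no pretreatment. But you already see signals well above background at the very time you plan to harvest, so delivery is evidently adequate. Could that signal be bacterial? Agrobacterium can express from 35S, and uninoculated explants wouldn't reveal it, but it can't splice the introns in your reporters, so that is covered.

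The assumption with the least behind it is that hormone levels optimised on uninfected explants also suit infected ones. Infection can shift hormone balance and promote ethylene production and browning, so those levels may not be ideal for regenerating shoots. You're grinding the tissue on day three, though, and only need cells that express until then, which your signals show you have. The same reasoning disposes of silver nitrate or other additions meant to help regeneration.

Then could the additives distort the comparison itself? Tenoxicam may change how many cells receive T-DNA, but each T-DNA brings its own Renilla, so that largely divides out. Any general effect on 35S activity or on either luciferase is shared by both constructs and should cancel when you compare their ratios. A leader-specific effect wouldn't cancel, and auxin, darkness and defence signalling can all influence translation. Still, both leaders face identical conditions, so such a difference would be a real difference in this tissue. Removing the hormones would only substitute another physiological state, with less assurance of a good signal. Your result will describe co-cultivated petioles, as any transient assay describes its own tissue, and four independent batches will show how reproducible it is.

So nothing needs changing in either medium. Keep germinating on plain MS, keep the tenoxicam, benzyladenine and NAA as they are, and run the comparison as planned.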